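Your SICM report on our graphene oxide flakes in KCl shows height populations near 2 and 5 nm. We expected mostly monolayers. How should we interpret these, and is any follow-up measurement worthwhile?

The 2 nm population could well be monolayers, and the 5 nm population is probably stacked or folded flakes, but these heights alone cannot give layer counts. A graphene oxide monolayer typically measures about 1 nm by dry AFM. In KCl, hydration and solution trapped beneath the flake add height, and a charge difference between flake and substrate can shift the SICM reading by nanometres. The 5 nm flakes could therefore also be monolayers that are loosely attached or sitting on residue.

Start with the existing images. Look for folds or overlaps, where the step from one sheet onto another largely cancels the substrate and charge offsets. Terraces within the 5 nm flakes support stacking, while uniform flakes leave the question open. Also count flakes in each population, because a pixel histogram overweights large ones.

One follow-up is worthwhile: tapping-mode AFM on the same dispersion, diluted to about 0.01 mg/mL and deposited from water onto fresh mica, without KCl, which leaves crystals. Measure 50 to 100 flakes. Heights mostly near 1 nm would confirm your expectation and point to the deposition or SICM conditions, since salt can promote restacking.

If thickness in electrolyte is what matters, we should rescan the same flakes at both bias polarities. A height that changes with polarity indicates a charge contribution, and AFM in the same solution would then be more reliable. Averaging the two SICM heights can still leave an error, because the pipette tends to stop closer to strongly charged surfaces of either sign.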